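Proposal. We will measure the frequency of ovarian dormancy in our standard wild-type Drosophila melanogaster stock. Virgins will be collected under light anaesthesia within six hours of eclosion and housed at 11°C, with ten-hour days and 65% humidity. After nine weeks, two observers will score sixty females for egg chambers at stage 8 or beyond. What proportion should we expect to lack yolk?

Review. A single reading at the end of a long exposure is being asked to represent the full response. Responses often weaken with familiarity, probably through adaptation. People repeating a social stress test, for instance, may no longer dwell on it afterwards, although they still report feeling stressed.

Your flies will likewise still be cold at week nine, but their ovaries need not still be arrested. The count is likely to understate the stock's capacity for dormancy by tens of percentage points.

Expect only about half to lack yolk. The course in this species is distinctive: yolk appears in roughly half by one to two weeks, becomes rarest around three, and is back in about half by six to nine without any warming. Deep arrest is temporary, and its timing needs confirming in every strain. Please sample four vials of ten at weeks 0, 1, 2, 3, 4, 6 and 9. If you can afford only one date, start with week three.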